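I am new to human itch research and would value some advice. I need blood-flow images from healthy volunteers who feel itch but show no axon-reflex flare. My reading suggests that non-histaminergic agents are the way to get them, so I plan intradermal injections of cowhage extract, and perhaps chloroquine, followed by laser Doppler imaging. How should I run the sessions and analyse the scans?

What stands out is that you intend to inject the cowhage. The nearly flare-free itch you have read about comes from spicules. With injected extract, expect well over 10 cm² of vasodilation where spicules give around 1 cm². Widespread flare is driven by mechano-insensitive C-fibres, and injection seems to reach deep endings that spicules miss. Being non-histaminergic offers no guarantee: chloroquine also flares when injected, and gives pain with little itch.

I would work in this order.

1. Choose β-alanine and BAM8-22 for injection, since they largely spare those fibres. You may read that BAM8-22 releases histamine from mast cells, but at low concentration it remains a good choice. If you want cowhage as well, apply it as spicules.
2. Make the solutions in pH 7.4 synthetic interstitial fluid, with 8.9 mg/mL β-alanine in one and 0.04 mg/mL BAM8-22 in the other. Spicule-loading strengths are far too high to copy.
3. Mark separate volar forearm sites for each agent, vehicle and a histamine control.
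4. Set the scanner 30 cm away, cover about 4.5 × 4.8 cm, and acquire a baseline.
5. Give 50 µL into the skin and rescan after 1.5 and 3.5 minutes. Wait 10 minutes or more between injections.
6. Ask for itch and pain, each on its own 0–10 scale, at 10-second intervals for 6 minutes.
7. Convert pixels exceeding baseline noise to area by multiplying their number by the pixel area, and report the greater of the two scans.
8. Provisionally call anything over about 1 cm² widespread, but consult your controls, because a purely local response can be slightly bigger.
9. Try every agent, dose and route in a pilot, then review individual trials that spread or never reach an itch score of 1.

Little evidence underlies this guidance, and the depth explanation is unproven. Diseased skin, other sites and larger doses would need fresh validation.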